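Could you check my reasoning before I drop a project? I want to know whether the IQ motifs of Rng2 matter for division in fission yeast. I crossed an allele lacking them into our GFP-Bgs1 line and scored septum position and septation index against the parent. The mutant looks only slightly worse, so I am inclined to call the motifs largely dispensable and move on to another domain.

Comparing strains that share a tag is standard, but it fails when the tag helps the mutant. GFP-Bgs1 partially suppresses ring sliding and septation defects in pxl1Δ, understating Pxl1's role, and reportedly helps rng2 cells lacking the IQ motifs too. Evidence for your allele is thin, so test it before abandoning the project. Score mutant and wild type, each with and without GFP-Bgs1, using Calcofluor White. Take your effect size from the untagged pair. If the tagged pair shows a consistently smaller gap across replicates, the fusion was hiding part of the defect.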